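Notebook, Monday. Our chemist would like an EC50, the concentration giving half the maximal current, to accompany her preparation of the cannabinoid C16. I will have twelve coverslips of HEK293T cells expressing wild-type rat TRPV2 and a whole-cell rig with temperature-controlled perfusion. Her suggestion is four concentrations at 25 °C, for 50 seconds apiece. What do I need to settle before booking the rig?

The temperature matters most. C16 currents through rat TRPV2 in HEK293T cells are small until the cells have been heated. Prior heating enlarges them greatly, but at 25 °C they are still far from level after minutes, even at 100 µM. At 50 seconds I would be measuring unfinished responses, which could distort the curve. I can't push the dose, because 100 µM is the solubility limit, and warmth without prior heating only doubles the small currents. I need a priming ramp followed by warm recording.

1. I'll make calcium-free solutions, with the chelator EGTA at 5 mM in the bath and 10 mM in the pipette.
2. I'll patch one cell per coverslip, because the heat can reach its neighbors. That gives me twelve attempts, so I should plate extras for controls.
3. Holding at −70 mV with no agonist present, I'll heat once from 25 to about 60 °C at 5 °C/s.
4. I'll bring the solution to 42 °C and keep it there. From a holding potential of 0 mV, I'll run a ramp from −100 to +100 mV at 0.4 V/s every second.
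5. I'll record a baseline, since 42 °C can evoke current by itself. Vehicle controls and untransfected cells will get identical heating.
6. I'll apply 10, 30, 60 and 100 µM C16, confirming that the trace has flattened before each switch.
7. After subtracting the baseline, I'll fit the Hill equation, I = Imax/[1 + (EC50/c)ⁿ], where c is concentration, Imax is maximal current and n is the slope coefficient. The currents at −100 and +100 mV get separate fits.

If the curve is still steep at 100 µM, I'll tell her the EC50 is unresolved. Otherwise she gets an apparent EC50 for heat-primed channels at 42 °C. I'm booking the rig with the heater.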